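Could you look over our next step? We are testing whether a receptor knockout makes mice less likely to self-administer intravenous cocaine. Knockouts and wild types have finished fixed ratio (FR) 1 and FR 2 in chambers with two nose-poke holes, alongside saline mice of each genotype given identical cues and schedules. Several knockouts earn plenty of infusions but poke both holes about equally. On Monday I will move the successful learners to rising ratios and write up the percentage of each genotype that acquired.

Monday's percentage could make the knockouts look resistant to cocaine when they are merely slow to discriminate. Poking anywhere pays well at FR 2, so a preference may emerge only when infusions cost more.

Keep those busy knockouts running, and apply these rules to both genotypes.

1. Exclude mice with failed catheters.
2. Score rolling three-session windows. Discrimination means averaging at least two active pokes per inactive poke. Sufficient intake means average infusions above mean + t × SD/√n from that genotype's n saline mice in the same sessions, using the 95% t value with n − 1 degrees of freedom.
3. Advance every mouse with sufficient intake, whichever hole it favors.
4. Choose an escalation window now. Mice first reaching 2:1 within it are late acquirers, and their demand data count. Do not retest intake, which falls with price.

Report acquisition after FR 1, after FR 2, and with late acquirers added. Support for this approach is thin and comes from rats, so see whether your own genotype gap narrows across those figures.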